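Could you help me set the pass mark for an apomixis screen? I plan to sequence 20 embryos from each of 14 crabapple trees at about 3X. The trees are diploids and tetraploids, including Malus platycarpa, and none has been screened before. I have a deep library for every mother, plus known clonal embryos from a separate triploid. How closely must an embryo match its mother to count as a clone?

First find out how closely each mother matches herself. In some tetraploid apples, including M. platycarpa, genotyping error at low coverage can lower homozygous match by more than ten percentage points, so a borrowed pass mark would make clones look outcrossed.

Prepare two 3X replicates of each mother alongside her embryos, ideally from separate extractions. This adds about 10% to your cost. Score everything against her deep library, treating her homozygous and heterozygous sites separately.

Pool mothers whose replicates agree. Repeat any lone poor replicate. If both are poor, verify the deep library's identity, review mapping and calling, and group that mother separately if the gap persists.

Within each group, fit both cutoffs by fifth-percentile quantile regression on replicates and known clones. Let the heterozygous cutoff vary with coverage, with its baseline taken from the clones. In groups without known clones, lower it by the gap between ordinary replicates and clonal embryos.

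Call embryos passing both cutoffs putative clones. Because a looser cutoff may still misclassify embryos, report affected families only after flow cytometry or deeper genotyping supports the calls.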